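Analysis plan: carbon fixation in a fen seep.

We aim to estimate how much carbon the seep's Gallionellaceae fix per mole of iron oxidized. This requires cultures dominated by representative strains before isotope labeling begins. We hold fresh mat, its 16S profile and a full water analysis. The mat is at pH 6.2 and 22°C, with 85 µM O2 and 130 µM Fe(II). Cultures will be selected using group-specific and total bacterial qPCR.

The yield will describe whichever organisms we enrich, so we will first reproduce seep chemistry where cells collect. Semisolid overlays supply too little oxygen and iron for this target. In liquid over a flat plug, cells sink with their oxides onto nearly anoxic FeS.

1. We will cast a slanted FeS plug on a plain 0.5% agarose base, leaving an FeS-free shelf. It will receive 4 mL of liquid matched to the seep's major ions, pH and alkalinity, under air.
2. We will track shelf O2 by microelectrode and Fe(II) colorimetrically in sterile tubes for two weeks, adjusting plug size or liquid depth toward field values.
3. Tubes will receive 100 µL of 10^-4 to 10^-6 mat dilutions and spend 14 days in darkness at 22°C.
4. Shelf precipitates will be ranked by Gallionellaceae copies divided by total bacterial 16S copies, which is not a cell fraction.
5. The best culture will undergo three or four dilution series to 10^-7 and a purity check before labeling.

This approach has limited testing across sites and can miss the dominant lineage. We will compare culture and mat sequences before attributing any yield to the seep.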